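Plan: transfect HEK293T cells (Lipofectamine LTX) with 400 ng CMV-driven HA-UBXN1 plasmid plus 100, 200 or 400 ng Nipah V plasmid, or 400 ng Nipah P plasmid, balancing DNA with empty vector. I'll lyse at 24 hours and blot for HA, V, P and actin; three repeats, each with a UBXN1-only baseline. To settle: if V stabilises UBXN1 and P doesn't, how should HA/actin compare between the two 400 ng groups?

Both groups get the same amount of UBXN1 plasmid and total DNA, so they should make HA-UBXN1 at similar rates. If V slows its degradation, more will have accumulated by 24 hours.

Could V instead raise expression from any co-transfected plasmid? Actin wouldn't correct for that. The most plausible route is that V, as an interferon antagonist, relieves an antiviral response that limits expression. But HEK293T cells have very little cGAS–STING activity and make little interferon in response to plasmid DNA, so there is little inhibition to relieve. P also shares V's STAT1-binding N-terminal region, and its plasmid adds a comparable expression load. A general boost is therefore unlikely to open a substantial gap between these two groups.

I'll set HA/actin in the UBXN1-only lane to 1 within each repeat and use the V and P blots to confirm that both proteins were made. The ratio should climb across 100, 200 and 400 ng V, possibly levelling off. The size of the rise depends on how quickly UBXN1 normally turns over, since a short-lived protein has more to gain in 24 hours, so I can't predict an exact fold change.

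HA/actin should be higher with 400 ng V than with 400 ng P, with the P group staying near the UBXN1-only baseline.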